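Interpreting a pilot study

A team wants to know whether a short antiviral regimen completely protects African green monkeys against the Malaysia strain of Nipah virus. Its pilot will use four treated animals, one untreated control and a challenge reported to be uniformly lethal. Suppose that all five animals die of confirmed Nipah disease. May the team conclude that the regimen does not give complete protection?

Untreated African green monkeys sometimes survive this challenge, so a treated survivor may owe nothing to treatment. That matters whenever a few survivors beside one dead control are offered as evidence of protection, a claim that calls for a control group sized to allow for survival.

Here, however, every treated animal died. Complete protection would have prevented those deaths, whatever the untreated survival rate, and additional controls could not change that. The team should report that the regimen, as given, does not completely protect.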